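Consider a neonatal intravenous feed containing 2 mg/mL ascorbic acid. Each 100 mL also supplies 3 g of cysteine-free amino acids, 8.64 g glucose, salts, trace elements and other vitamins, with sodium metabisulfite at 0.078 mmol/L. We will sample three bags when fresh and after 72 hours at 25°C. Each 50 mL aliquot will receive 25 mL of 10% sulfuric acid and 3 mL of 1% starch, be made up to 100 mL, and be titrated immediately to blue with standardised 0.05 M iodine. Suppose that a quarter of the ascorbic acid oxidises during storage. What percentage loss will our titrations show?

A fresh 50 mL aliquot contains 100 mg of ascorbic acid, or 0.568 mmol. It reacts one to one with iodine and therefore needs 11.36 mL of titrant. During storage, a quarter becomes dehydroascorbic acid, much of which hydrolyses to diketogulonic acid and breaks down further. These products travel into the flask, but dehydroascorbic acid does not reduce iodine, and later fragments should contribute little in a rapid acidic titration. The surviving 75 mg needs 8.52 mL.

Some ascorbate could be lost to air between sampling and the endpoint, particularly with copper present. However, the sulfuric acid greatly exceeds the feed's buffering capacity and slows this oxidation, while immediate titration leaves little time for it. Making up to 100 mL discards nothing, since the whole portion is titrated.

The more serious possibility is that other ingredients consume iodine and mask the loss. Even lowering the result from 25% to 20% would require a constant background of about 2.8 mL. The aliquot contains 0.0039 mmol of metabisulfite, which yields 0.0078 mmol of bisulfite and consumes only 0.16 mL. Glucose is abundant, but its oxidation by iodine requires alkaline conditions. Cysteine is absent, methionine's reaction with iodine is disfavoured in strong acid, and tyrosine and tryptophan react too slowly under these conditions to matter much. The other vitamins and trace elements are too dilute or unreactive to supply the difference.

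If the sulfite survives storage, the titre falls from about 11.52 to 8.68 mL, a loss of 24.7%. If it all oxidises, the final titre is 8.52 mL, a loss of 26.0%. The titrations should therefore show a loss of about 25%, within roughly one percentage point of the true loss of reduced ascorbic acid.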